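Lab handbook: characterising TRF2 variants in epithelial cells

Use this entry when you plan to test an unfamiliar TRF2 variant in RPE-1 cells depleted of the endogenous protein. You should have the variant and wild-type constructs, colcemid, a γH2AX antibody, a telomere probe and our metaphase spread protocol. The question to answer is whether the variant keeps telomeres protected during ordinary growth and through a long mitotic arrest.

A fixed spread does not record when its foci formed. In one TRF2-depleted human fibroblast line, introduced Ser62 mutants allow metaphase foci after 2 h of colcemid despite protecting interphase telomeres. Whether that extends to RPE-1 cells or other variants is not established, so we measure interphase directly for each new allele.

1. Count telomeric γH2AX foci in untreated interphase nuclei, because spreads alone cannot establish an interphase defect.
2. Count them in spreads after 2 h and 24 h of 100 ng/mL colcemid, to cover brief and prolonged arrest.
3. Include unrescued depleted cells, so that low nuclear counts are meaningful.
4. Include undepleted cells, since overexpressed wild type suppresses the normal late rise in fibroblasts.
5. Compare variant and wild-type rescue within each assay, as telomere resolution differs. If only spreads show an excess, the 2 h count is no substitute for nuclei.
6. Subtraction hides any early mitotic damage, so enter all three counts in the variant's record.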